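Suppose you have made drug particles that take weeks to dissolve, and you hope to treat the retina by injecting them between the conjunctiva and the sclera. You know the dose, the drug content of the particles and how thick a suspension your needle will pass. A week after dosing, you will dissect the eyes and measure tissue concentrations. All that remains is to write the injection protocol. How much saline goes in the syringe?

Most of you will say plenty, to cover more sclera. Remember, though, that the roof of that bleb is conjunctiva, rich in blood vessels and lymphatics. Spreading the dose may enlarge the escape route, and a full bleb may leak. A small, concentrated injection can actually put several times more drug in the retina.

So your first and most important step is to choose the smallest reproducible volume. Multiply drug fraction by maximum injectable solids concentration, and divide the dose by that product. For 350 µg, at half drug and 100 mg/mL solids, you get 7 µL. Assay what comes out of the needle, because particles settle and syringes have dead space.

Second, aim posteriorly for retina, or anteriorly for cornea, and write down any reflux.

Third, when you compare volumes, let saline be the only difference. Drug and excipient masses stay fixed.

Fourth, size the groups. With volumes 20- to 100-fold apart, plan tentatively on a 3- to 20-fold difference. You need about 1 + 16(s/ln R)² animals per group for 80% power at two-sided 5% significance. Here R is the fold difference and s is the pilot standard deviation of natural-log concentrations. If R is 3 and s is 0.7, that means eight.

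Fifth, build the assay around the large-volume group's low levels, and count active metabolites. Bigger eyes will read lower still. For a melanin binder, choose pigmented animals and peel the retina from the choroid and pigment epithelium, which can be tenfold richer in drug.

Finally, sample early and late, including the injection site. Drug missing immediately suggests reflux or underdosing. Drug disappearing faster suggests clearance.

Do make these checks, because the evidence is narrow and the mechanism remains a hypothesis. We have no scaling law or known best volume, and solutions, early peaks, polymer-controlled release and other routes may behave differently.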